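Geneticists measuring copy number tend to assume that replicates clustering tightly on a whole number must be right. However, a sequence variant at a primer site can stop one copy from amplifying, so four copies repeatedly read as three. More generally, an assay counts only what it recognises, and consistency says nothing about what it leaves out.

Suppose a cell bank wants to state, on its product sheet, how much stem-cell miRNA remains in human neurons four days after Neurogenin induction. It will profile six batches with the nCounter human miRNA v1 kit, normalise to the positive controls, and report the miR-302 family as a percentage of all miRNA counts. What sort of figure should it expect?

This percentage also presumes that one assay recognises everything being totalled, and an unrecognised member shrinks the total in every replicate. The panel corresponds to the primer pair, and a missed miRNA to the silent copy. The bank should expect a figure that may be consistent yet too high, making its neurons look less differentiated than they are.

The loss here can be far larger than one copy in four, and its cause is unknown. The v1 kit can miss miR-124, which limited qPCR evidence puts at roughly four fifths of these cells' miRNA. A true 2% would then read as about 10%.

The bank should select qPCR assays by what neurons ought to express, as well as by counts. In each batch, it should measure miR-124 and at least two anchor miRNAs that both platforms quantify reliably. It should estimate miR-124 as anchor counts × 2^(anchor Cq − miR-124 Cq), average across anchors, and recompute every percentage with that value included.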